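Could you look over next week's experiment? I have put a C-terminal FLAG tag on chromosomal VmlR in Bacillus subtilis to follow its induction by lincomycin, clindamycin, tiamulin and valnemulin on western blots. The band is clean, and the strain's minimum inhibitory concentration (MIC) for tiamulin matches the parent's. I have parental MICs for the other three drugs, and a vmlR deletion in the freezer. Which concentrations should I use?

First measure parent, FLAG and deletion MICs side by side on all four drugs. Your tiamulin match cannot vouch even for valnemulin, because a tag can spare one analogue yet cost eightfold against another.

Run twofold dilutions from the deletion's MIC to twice the parent's. Report parent/FLAG as loss and FLAG/deletion as retained protection.

Keep the strain despite some loss if it stays well above the deletion throughout. Then build each dose series downward from the FLAG strain's own MIC, checking growth alongside blots. Use that strain as the reference for any mutants derived from it.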